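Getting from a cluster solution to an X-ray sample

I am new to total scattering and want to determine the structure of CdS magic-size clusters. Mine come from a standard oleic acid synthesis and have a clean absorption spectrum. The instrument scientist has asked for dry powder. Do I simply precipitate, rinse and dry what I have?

Best answer: Start a fresh synthesis from cadmium phenylacetate. Oleate-capped clusters sometimes form ordinary quantum dots as you purify them, making the structure look bigger and more crystalline.

Then manage temperature from drying through storage to the scan. Dryness doesn't lock in an isomer: 15 °C can drive the 322 nm form to 311 nm, and 50 °C can drive it back. Measure promptly.

Experience with this ligand swap is mixed, so compare spectra before workup, afterward and following scattering. The peak should stay put, with no added red tail.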